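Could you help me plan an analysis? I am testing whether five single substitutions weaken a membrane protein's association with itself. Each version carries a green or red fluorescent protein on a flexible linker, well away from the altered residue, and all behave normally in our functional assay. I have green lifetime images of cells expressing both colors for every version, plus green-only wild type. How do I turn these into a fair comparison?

You need green-only cells for the five mutants before you can compare them. Even a remote, functionally silent substitution can come with a donor lifetime change as large as the quenching you are measuring. Against the wild-type reference, a lengthened baseline would hide FRET and a shortened one would exaggerate it. Nobody knows how common this is, so check your own constructs.

Set up twelve transfections per session, covering all six versions with and without their matching acceptor. Add a non-interacting membrane pair to measure crowding.

Examine the donor-only lifetimes first, keeping the compartment and acquisition settings constant. If one falls outside replicate scatter, verify that plasmid and take an emission spectrum. A displaced spectrum means rechecking crosstalk, detection corrections and the Förster radius.

Next, compute E = 1 − τDA/τD, where τDA and τD are that same version's amplitude-weighted lifetimes with and without acceptor. Titrate the acceptor, keep surface density low, and compare efficiencies at similar measured expression. Confirm any apparent weakening by an independent assay such as co-immunoprecipitation.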